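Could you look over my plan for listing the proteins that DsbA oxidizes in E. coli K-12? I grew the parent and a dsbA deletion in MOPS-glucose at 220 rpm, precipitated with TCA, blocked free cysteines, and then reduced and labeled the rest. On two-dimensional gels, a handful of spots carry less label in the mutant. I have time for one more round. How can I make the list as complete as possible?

The natural next step is to repeat the flasks, but replication cannot recover a difference that has vanished before harvest. In aerated cultures, some substrates gain disulfides without DsbA, probably from oxygen. They look nearly normal in the mutant even when both strains are shaken identically.

Spend your last round on oxygen limitation. Inoculate each strain thinly into 15 mL screw-cap tubes, fill them completely, seal them and incubate at 37 °C. Run a shaken pair alongside, and replicate all four cultures. Follow growth in spare tubes. At OD600 0.4, or sooner if growth is flattening, open each harvest tube and immediately add 1.8 mL to 200 µL of ice-cold 100% (w/v) TCA. Label as before.

Normalize to abundant cytoplasmic spots, calculate label per protein, and divide parent by mutant within each condition. Envelope proteins with reproducible ratios of at least 1.5 are candidates. Evidence for this approach is limited, so confirm that the mutant's OmpA loses much more label in tubes than in flasks. Report tube-only hits as dependent under oxygen limitation.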